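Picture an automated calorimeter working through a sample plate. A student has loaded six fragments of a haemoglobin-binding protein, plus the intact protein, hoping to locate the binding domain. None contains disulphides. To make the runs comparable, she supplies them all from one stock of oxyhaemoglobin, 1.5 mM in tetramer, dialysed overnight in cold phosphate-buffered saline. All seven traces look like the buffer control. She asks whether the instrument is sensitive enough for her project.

Before blaming the robot, ask what those runs share. Every one used oxyhaemoglobin that spent a night above roughly one millimolar without reductant. That can erase a real interaction, and refrigeration does not reliably prevent it. Oxyhaemoglobin generates superoxide and peroxide, which probably attack side chains needed for binding. A more sensitive instrument would receive the same spoiled sample.

So she starts over with fresh proteins and dialyses them at four degrees with fresh one millimolar β-mercaptoethanol, which is seventy microlitres per litre. Adding it to yesterday's plate may be too late. She runs the intact protein first, subtracting a complete titration of haemoglobin into dialysate to remove the heat of tetramer dissociation.

Alternatively, she can gel-filter fresh proteins into the same buffer and promptly inject 600 to 800 micromolar fragment into 20 to 40 micromolar haemoglobin, with a fragment-into-buffer blank.

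Now, the evidence here is slim, and the chemistry is inferred. But she can check: if the intact protein binds protected haemoglobin and ignores the original stock, handling explains her plate.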